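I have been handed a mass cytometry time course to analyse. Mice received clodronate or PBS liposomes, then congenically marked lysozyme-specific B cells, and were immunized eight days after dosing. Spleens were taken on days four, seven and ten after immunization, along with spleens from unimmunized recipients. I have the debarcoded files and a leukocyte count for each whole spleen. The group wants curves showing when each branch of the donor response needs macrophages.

My first instinct is to scale every cluster to cells per spleen. But clodronate can profoundly shrink the whole B cell pool, even with that wait, and changing the instrument changes nothing about that. All my curves could sink together and look like failed priming.

I will therefore plot total B cells per spleen first, including CD138-positive, CD19-low cells, and report any loss as its own result. If the pool is smaller, my main curves will show 100 × donor subset events ÷ total B cell events from the same spleen. Should donors become a substantial share, I will divide by host B cells. I will compare log values within each harvest day.

This assumes that donors track the pool. Matching donor frequencies in the unimmunized groups would support that, whereas matching donor counts despite host loss would send me back to counts.

I will call a defect selective only if the subset also falls as a share of donor cells. Labs differ on this shrinkage, so I need to check it at every time point.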